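Editing and cloning immortalized macrophages is meant to deliver a line lacking a chosen gene. With the kinase WNK1, it tends to deliver only clones retaining a working copy, probably because the others die along the way. One solution is to expand the cells first and trigger deletion afterwards.

Sequencing an established worm line is meant to explain its founder's phenotype. But if the founder needed two mutations, and one suffices once homozygous, a lethal partner can vanish, probably purged during breeding. In both readings, multiplication seems to remove the costly state before anyone examines it.

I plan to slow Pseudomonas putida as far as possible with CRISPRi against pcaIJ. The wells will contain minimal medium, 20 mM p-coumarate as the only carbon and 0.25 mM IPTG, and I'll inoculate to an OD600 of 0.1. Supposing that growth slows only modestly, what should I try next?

I too would be raising a population while it carries a handicap, which rewards any member that carries less. Weakly repressed bacteria would be my WNK1-retaining clones, or my worms free of the lethal allele. If they dominate from lag onward, I'll underrate the construct. This is an unproven explanation, and unlike the worm case it needs no genetic difference, so sequencing might show nothing.

Before redesigning anything, I'll borrow the macrophage order of operations and grow first. For pcaIJ on this substrate, early exponential induction can bring the minimum rate almost twofold below that from induction at inoculation. I'll wait for a straight rise in ln(OD), then add 20 µL of 2.5 mM IPTG per 180 µL, keeping the original schedule alongside. Old enzyme takes time to dilute, so blank-corrected OD at induction must be under an eighth of the plateau. I'll record for at least 24 hours and take the lowest sliding-window slope.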